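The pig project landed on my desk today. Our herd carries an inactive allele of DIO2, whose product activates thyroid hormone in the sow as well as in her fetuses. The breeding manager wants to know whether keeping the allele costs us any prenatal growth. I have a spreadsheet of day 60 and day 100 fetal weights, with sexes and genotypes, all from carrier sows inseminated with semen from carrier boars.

I could compare genotypes within each sow this afternoon, but that would answer only part of the question. Every pregnancy here belongs to a carrier. If her hormone supply slows all her fetuses, the noncarriers shrink too, and the cost disappears when I subtract.

I'll request noncarrier × noncarrier litters alongside new carrier litters for both days, from this herd and with matching sow age and parity. Old herd records would confuse the cross with season and feed.

Let A be the mean for homozygous mutants, B for their noncarrier siblings, and D for fetuses of noncarrier parents. I'll report A − B as the fetal effect, B − D as the shared effect, and A − D as the total. Each day gets its own model of cross, genotype, sex and litter size, with litter random. Sows are my replicates for B − D, so the spreadsheet's between-litter variance sets my request.

I'm borrowing this concern from a different gene in mice. If B and D agree with a narrow interval, I can return to sibling controls for weight.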